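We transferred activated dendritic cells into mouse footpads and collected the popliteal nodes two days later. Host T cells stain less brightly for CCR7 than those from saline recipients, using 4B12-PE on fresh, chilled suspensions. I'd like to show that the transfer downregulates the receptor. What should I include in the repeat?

Activated dendritic cells can secrete CCL19, which can conceal CCR7 from 4B12 without removing it from the surface. Include acid-washed and mock-washed portions from every recipient. Strip with ice-cold 0.2 M acetic acid plus 0.5 M NaCl, immediately add excess cold buffered medium, wash twice and stain. A rise to stripped saline levels favors masking over downregulation. This hasn't held in every lab, so first load control cells with CCL19 on ice and test 15–60 second washes. Use the shortest that restores signal while sparing viability and unloaded cells' staining.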